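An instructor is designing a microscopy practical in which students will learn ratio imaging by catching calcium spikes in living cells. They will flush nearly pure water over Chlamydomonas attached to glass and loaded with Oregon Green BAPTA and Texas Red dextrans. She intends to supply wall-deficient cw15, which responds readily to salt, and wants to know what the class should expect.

Question 1. What will the students see?

Answer. They will detect no spikes. Under this shock cw15 stays silent, as does wall-deficient CC3395, while roughly half or more of walled cells respond.

Question 2. Why is salt responsiveness a poor guide?

Answer. The ranking flips with the stimulus. Walled CC1021 needs more NaCl than cw15 does, yet it spikes on dilution.

Question 3. What should she prepare?

Answer. She should supply walled CC1021 or CC125 and deionized water with 50 µM CaCl₂. Students should count green/red rises above 3% that outlast one frame, using smoothed, baseline-corrected traces with signal-to-noise of at least 10.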